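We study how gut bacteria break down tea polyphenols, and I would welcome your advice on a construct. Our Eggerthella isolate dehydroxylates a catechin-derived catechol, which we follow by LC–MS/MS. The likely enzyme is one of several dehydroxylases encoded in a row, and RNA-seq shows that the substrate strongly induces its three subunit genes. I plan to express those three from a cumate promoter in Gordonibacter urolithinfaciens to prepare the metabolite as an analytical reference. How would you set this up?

I would make the insert considerably larger. Those three genes alone are likely to give no metabolite, because the catechin enzyme needs its cluster's accessory genes. The host's ability to make its own dehydroxylases does not cover that need.

Begin by drawing the boundaries, which will largely decide whether this works. Include every neighbor that responds to the substrate, regardless of its predicted function. The dopamine enzyme shows why: it requires five accessory genes, among them a hypothetical gene and one encoding a helicase domain, yet it can do without its predicted membrane anchor.

Next, examine both ends of your row of enzymes. Tandem dehydroxylases can share an accessory block at one end, and it may be transcribed constitutively, so a fold-change filter will miss it. Align related clusters to judge where the block stops, and take all of it. Do not borrow a ready-made set from another locus, as these sets are not reliably interchangeable. The catechin set, for instance, does not activate the dopamine enzyme.

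Then make two constructs. One should keep the native promoters and regulators as a point of comparison. The other can use cumate, provided it retains the same accessory genes. Confirm by RT-PCR that your rearrangement leaves them transcribed.

Test both anaerobically with substrate, alongside the donor and an empty-vector host, and judge them by product on LC–MS/MS. If one fails, check for the catalytic subunit. Missing protein suggests a problem with regulation or a helicase-domain gene, if your cluster has one. Protein without product suggests a maturation or electron-transfer fault. Treat these as leads, since the gene-level evidence comes only from the dopamine locus in this host.

Finally, if you need a smaller plasmid, remove one gene at a time from an active construct. Assay any combined deletions again before scaling up your preparation.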